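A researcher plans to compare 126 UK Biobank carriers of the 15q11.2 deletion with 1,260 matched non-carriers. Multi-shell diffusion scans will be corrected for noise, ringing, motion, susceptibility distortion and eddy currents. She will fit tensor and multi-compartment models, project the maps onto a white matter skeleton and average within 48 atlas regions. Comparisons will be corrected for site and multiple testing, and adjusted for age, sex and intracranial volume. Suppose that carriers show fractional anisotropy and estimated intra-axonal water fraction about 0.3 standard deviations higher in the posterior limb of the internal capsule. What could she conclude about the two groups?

Let's begin with what the scanner senses, which is signal loss as water moves along each gradient direction. Fractional anisotropy summarizes how directional that movement is, while the intra-axonal fraction largely reflects how much signal survives strong diffusion weighting, interpreted through a model.

Could the model invent the difference? If the groups had identical diffusion signals, the same imperfect model would bias both equally, and we would see no systematic gap. We would need some real difference for it to misread. Fewer crossing fibres could raise anisotropy, for example, but the posterior limb is a compact, fairly coherent bundle, and orientation alone explains the accompanying rise in intra-axonal fraction less readily. The two measures share data, so they aren't independent confirmations, but they rest on different assumptions. Model dependence mainly limits which cellular explanation we can name.

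Next we ask whether something outside the tract could give that signal. Head motion or mixing with neighbouring grey matter could shift both measures. To explain the result, either would have to leave a systematic group bias of about a third of the between-person spread. With motion and distortion corrected, head size adjusted for, and sampling confined to the skeleton of a thick tract, that is unlikely.

What would chance alone give us? With 126 and 1,260 people, the standard error is roughly 0.09 standard deviations, so 0.3 has an unadjusted 95% interval of about 0.1 to 0.5 and a p-value near 0.001. That lies near the strictest threshold for 48 regions, so her corrected values matter.

Provided it passes that planned correction, she can conclude that carriers have modestly higher average anisotropy and estimated intra-axonal fraction in this tract, consistent with altered white matter microstructure. The groups overlap heavily. Denser axonal packing is a reasonable interpretation, although these measures do not establish more axons, more myelin or better function.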